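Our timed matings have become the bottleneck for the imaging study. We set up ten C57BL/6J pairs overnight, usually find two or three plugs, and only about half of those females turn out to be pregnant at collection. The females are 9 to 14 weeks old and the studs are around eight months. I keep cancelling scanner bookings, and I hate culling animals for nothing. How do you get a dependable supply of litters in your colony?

The biggest gain usually comes from pairing only females in proestrus or oestrus. Two or three plugs from ten is what unselected females give on a four to five day cycle. Put soiled male bedding in their cages three days beforehand, then choose those with a swollen, pink, moist vaginal opening. Add one or two to each singly housed stud's cage before lights off and check early, as plugs fall out. Around half or more should plug.

For the plugged but empty females, I'd suspect the ageing studs first. Bring in proven males of three to six months, rest them for a few days between matings, and replace any with repeated unproductive plugs. If failures are spread across young males too, look for disturbance after mating, such as vibration, light at night or exposure to unfamiliar males. Some empty plugs are normal in this strain.

To avoid needless culls, weigh females on plug day and again from E7.5. A gain of about 1.75 g or more suggests pregnancy, and the difference is clearer by E10.5. Reweigh or ultrasound doubtful animals, and reuse the empty ones.

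Allow about two plugs per litter needed until your rates improve, and if you scan fixed embryos, book once they are collected. For immovable dates, order confirmed pregnant females from a supplier.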